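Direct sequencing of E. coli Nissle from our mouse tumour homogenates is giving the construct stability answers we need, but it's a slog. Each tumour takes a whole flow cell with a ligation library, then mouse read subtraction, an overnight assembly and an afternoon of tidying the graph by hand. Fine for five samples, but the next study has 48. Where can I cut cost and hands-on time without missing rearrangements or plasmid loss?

Let Nissle grow away from the mouse DNA, then barcode all 48 samples on one or two flow cells.

- Plate dilutions of fresh homogenate with and without the construct's antibiotic, keeping any chromosomal selection in both. Paired counts reveal substantial plasmid loss, and patching 100 colonies from the permissive plate detects loss down to about 3%.
- Scrape around 1,000 colonies per tumour from the permissive plates and extract directly, since further growth favours cells that have shed the construct.
- Use the 96-sample rapid barcoding kit with about 200 ng each, including the inoculum as a control. For 50x, you need roughly 13 Gb in total.
- Replace assembly with minimap2 against Nissle, its native plasmids and your construct. Script Sniffles2 in both standard and mosaic modes, plus coverage plots, and run Flye only on unexplained junctions.

At 50x, expect to see rearrangements carried by roughly 10 to 20% of cells or more. Sequence deeper if rarer ones matter. Long PCR across the construct is a cheaper screen, but exaggerates deletions and misses events that remove a primer site.

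Plating misses dead cells and can shift proportions, so compare both methods on two or three tumours. Freeze the remaining homogenates, some in 15% glycerol, and if the methods disagree, use barcoded direct sequencing with adaptive sampling to reject mouse reads.

If you still assemble directly from tumours, mouse repeats that survive subtraction can tangle the graph. Nissle methylates adenine at GATC (Dam) and mice don't, so rebasecall one existing run with a 6mA model and see whether assembling only non-mouse reads with mostly methylated GATCs saves the tidying. Check the unfiltered reads before calling a plasmid lost.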